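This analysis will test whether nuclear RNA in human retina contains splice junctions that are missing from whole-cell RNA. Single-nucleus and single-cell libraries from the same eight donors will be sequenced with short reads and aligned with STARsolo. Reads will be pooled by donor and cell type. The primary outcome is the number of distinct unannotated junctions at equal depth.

Before counting, we will screen each pool with EASTR, which flags junctions by similarity between their flanks and genomic copy number, and remove the supporting alignments. Nuclei are rich in intronic repeat RNA, which STAR can split between neighboring copies, creating false introns that pass motif, overhang and recurrence filters. This alone could produce a nuclear excess. Because its size in these libraries is uncertain, we will report flagged fractions for both preparations and check that removals are mostly unannotated. Only junctions recounted after filtering will enter the comparison.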